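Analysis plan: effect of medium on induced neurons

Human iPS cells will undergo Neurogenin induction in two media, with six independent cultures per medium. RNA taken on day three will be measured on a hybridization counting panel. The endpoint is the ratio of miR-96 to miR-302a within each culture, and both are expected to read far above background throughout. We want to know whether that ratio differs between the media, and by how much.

Every share calculated from a counting panel has the same denominator, the sum of whatever the panel detects. An abundant miRNA that goes uncounted therefore inflates all the shares, as is known for miR-124 on the nCounter human v1 kit in one Neurogenin-induced iPS line. An analysis of composition or rank would need qPCR for the expected miRNAs, with estimates added for any abundant ones that were missed.

Our endpoint contains no total. For counts A and B and any total T, (A/T)/(B/T) = A/B, so a third miRNA cannot alter it, however plentiful that miRNA is. A constant difference in response between the two probes also cancels when the ratio in one medium is divided by the ratio in the other.

We will apply routine quality checks, confirm that both counts clear background, and calculate log2(miR-96/miR-302a) for each culture. The media will be compared by Welch's t-test, with the culture as the unit of replication. We will report the fold difference in the ratio and its 95% confidence interval directly from the panel counts, without supplementary qPCR.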